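Organoid assays are meant to measure how readily cells build miniature tissues. However, medium optimised for adult mouse pituitary restrains newborn cells, possibly because they supply some ingredients themselves. Their superiority emerges in a simpler medium. Any test tuned to one group can conceal the ability of another.

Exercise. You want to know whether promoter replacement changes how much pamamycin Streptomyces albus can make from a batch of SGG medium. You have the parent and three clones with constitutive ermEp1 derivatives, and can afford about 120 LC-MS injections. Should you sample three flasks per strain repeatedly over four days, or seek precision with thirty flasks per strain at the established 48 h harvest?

Solution. The second design applies a setting tuned to one strain to all four, and so favours that strain. The parent resembles the adult cells, and its harvest time their medium. Thirty flasks could give a very precise underestimate of what the clones can make.

Choose repeated sampling. These promoters can defer first product from roughly 12 h to 24 h and prolong its accumulation by days, probably because they act later. Sample every 12 h to 96 h, plus 18 and 30 h, extend any culture still rising, and compare maxima. Before attributing a difference to promoter strength, measure both strength and timing with reporters, and test the balance between operons with single replacements.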